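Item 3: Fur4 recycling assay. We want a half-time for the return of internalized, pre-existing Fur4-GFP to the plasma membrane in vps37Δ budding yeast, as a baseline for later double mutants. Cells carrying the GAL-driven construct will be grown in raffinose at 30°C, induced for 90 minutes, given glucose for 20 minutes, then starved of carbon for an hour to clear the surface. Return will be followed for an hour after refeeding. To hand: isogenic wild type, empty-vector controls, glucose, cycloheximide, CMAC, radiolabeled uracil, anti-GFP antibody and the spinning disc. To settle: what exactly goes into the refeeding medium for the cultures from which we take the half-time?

When glucose first arrives, the cell shuts down the GAL promoter, then has twenty minutes of active metabolism in which to degrade the message and move most newly made Fur4 to the surface. Starvation follows, translation collapses, and the permease is internalized and held in the endosomal compartment that accumulates without Vps37. Glucose repression relaxes during that hour, but with galactose washed away there is no inducer. Refeeding restores both energy and repression together, so there should be little new Fur4-GFP to block.

Adding cycloheximide is tempting because the measurement concerns pre-existing protein. But a permease returning to the surface would then find itself in a cell responding to the drug, and cycloheximide itself promotes Rsp5-dependent ubiquitination and endocytosis of Fur4. The molecule could be taken straight back in. Surface signal would reflect return competing with drug-stimulated removal, potentially reaching a lower plateau sooner and giving a misleading half-time. Later double mutants that altered this response could be mistaken for recycling mutants.

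Uracil poses a similar problem, since the substrate promotes Fur4 downregulation and diverts it from the surface. Radiolabeled uracil therefore belongs only in brief uptake measurements on withdrawn samples. CMAC marks the vacuole and has no job in the refeeding medium. The remaining risk without cycloheximide is that some transcript survives the chase, is stored during starvation and is translated on refeeding. The chase makes a large contribution unlikely, but this baseline will be reused, so it merits one anti-GFP blot of equal culture volumes across the first refeeding hour. If the total of full-length fusion and free GFP does not rise, accept the curve. If it rises appreciably, lengthen the glucose chase before starvation and repeat.

Take the half-time from cultures refed with the same base medium used for starvation, at 30°C, containing 2% glucose, with no cycloheximide and no uracil.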